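When something fails to show up, whom do you blame? Give a kinase in the parasite Toxoplasma a fluorescent tag that lets you destroy it at will, and destruction may leave gliding unchanged. The kinase does matter, but the tagged parasites already glide poorly, probably because the tag is bulky.

Or hang a fluorescent protein on the tail of yeast Shs1 and look for acetyl groups. You will find much less signal than untagged Shs1 gives, although the cells look largely normal. Nobody knows the mechanism. Each time, an absence that seems biological depends on the label.

Now judge this plan.

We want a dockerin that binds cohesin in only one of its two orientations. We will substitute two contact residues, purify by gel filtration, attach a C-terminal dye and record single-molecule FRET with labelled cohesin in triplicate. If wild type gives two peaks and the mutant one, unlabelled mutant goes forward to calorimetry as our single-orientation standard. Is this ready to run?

Notice that success is again an absence, seen only in labelled material. Our dye corresponds to those tags, and the lost peak to the lost response or acetyl signal. Turn the dockerin round and the dye meets a different surface, so it can hinder one orientation alone. We would overrate the mutation and certify a mixture.

The plan needs another measurement. Labelled wild type can retain both peaks while dye and a weak mutation together remove one, and the supposedly blocked orientation may be the commoner one without dye. Before calorimetry, compare labelled and unlabelled mutant by single-molecule pulling. Classify whole traces, check that the fractions hold across pulling speeds, and accept the standard only on its unlabelled result.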